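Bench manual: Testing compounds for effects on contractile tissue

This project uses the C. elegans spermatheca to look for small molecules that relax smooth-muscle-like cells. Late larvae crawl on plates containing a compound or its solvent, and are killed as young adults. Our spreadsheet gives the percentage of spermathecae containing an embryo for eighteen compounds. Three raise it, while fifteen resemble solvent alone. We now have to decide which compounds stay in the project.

Marking the fifteen as inactive could throw away a working relaxant. Animals can show normal occupancy after moving freely, yet fail most transits when immobilized, possibly because body movement helps empty a weak spermatheca. The evidence is slight and comes from gene knockdown, so check it for compounds by running both assays.

1. Keep compounds that raise occupancy or produce embryo fragments. The count is useful for promotion, although a high value may reflect slow, successful passage.
2. Schedule movies for all the others before rejecting any. This step matters most, since extra counting cannot be relied on to reveal a defect that movement conceals. Unfilmed compounds remain unresolved.
3. Place live, treated young adults on 5% agarose pads with 0.05 µm polystyrene beads to stop them crawling. Mount solvent controls identically. Unless those nearly always finish transit, correct the mounting first.
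4. Capture one of the first three ovulations, preferably the first, at one frame per second until exit or for 30 minutes. DIC should be enough to follow the embryo.
5. Log each outcome as success, trapping behind a closed valve, return to the gonad arm, or retention with an open valve. Unfinished transits are failures, and omitting them would hide the effect.
6. Time entry (start of entry to distal neck closure), dwell (neck closure to valve opening) and exit (valve opening to closure behind the embryo). Completed transits can still be abnormal, and early valve opening gives a negative dwell.
7. Set the sample size using (1 − p)^n, the chance of seeing no failures in n animals at failure rate p. Five animals miss a 50% defect about 3% of the time. Film at least ten after any abnormality.
8. Compare failures with controls by Fisher's exact test, and compare timings. Retire a compound only if both assays are normal, bearing in mind that uptake may be poor.
9. Report both results. Describe effects seen only in movies as defects under immobilization, because treatment might simply make worms sensitive to mounting.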